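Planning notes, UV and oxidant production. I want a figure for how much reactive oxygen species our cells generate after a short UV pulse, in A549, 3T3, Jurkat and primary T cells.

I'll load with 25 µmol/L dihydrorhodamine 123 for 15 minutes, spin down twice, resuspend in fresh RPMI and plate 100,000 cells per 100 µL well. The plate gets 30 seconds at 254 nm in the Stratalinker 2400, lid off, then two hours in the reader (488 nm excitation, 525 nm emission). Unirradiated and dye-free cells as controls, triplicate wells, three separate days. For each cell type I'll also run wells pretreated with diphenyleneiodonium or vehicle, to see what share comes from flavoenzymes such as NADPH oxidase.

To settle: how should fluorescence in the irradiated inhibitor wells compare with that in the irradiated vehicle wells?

If my figure turned out wrong despite clean controls, the step I would suspect is irradiating with the probe already present. Unirradiated wells have dye without UV, and dye-free wells have no probe to react, so neither shows what UV does to the dye itself. Dihydrorhodamine absorbs at 254 nm and readily photo-oxidises to rhodamine 123 without any enzyme.

Could that dominate? At roughly 4 mW/cm², 30 seconds delivers about 120 mJ/cm², enough for each unshielded probe molecule to absorb several photons. The medium will screen some of that, but even modest conversion would be bright against a nearly nonfluorescent starting material. Washing doesn't protect me, because retained probe is irradiated too. Riboflavin and tryptophan in RPMI can add photochemical oxidants of their own. I therefore expect this to be a large part of the signal, probably most of it.

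Diphenyleneiodonium blocks flavoenzymes but would leave this photochemistry intact. I could then mistake its lack of effect for evidence that the cells make oxidants by some other route. Real cellular production may occur, but these cells have nothing like a neutrophil's oxidase capacity, so it would probably be a small slope on top of a large initial jump.

I expect the irradiated inhibitor and vehicle wells to be about equally bright, both elevated from the first read, with at most a small later divergence. That comparison won't give me the flavoenzyme share of cellular production. I'll first irradiate cell-free probe in RPMI and in buffer, and also add probe to previously irradiated medium. For the real measurement, I'll irradiate the cells in clear buffer, replace it and load the probe afterwards, accepting that I will miss the earliest short-lived oxidants.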